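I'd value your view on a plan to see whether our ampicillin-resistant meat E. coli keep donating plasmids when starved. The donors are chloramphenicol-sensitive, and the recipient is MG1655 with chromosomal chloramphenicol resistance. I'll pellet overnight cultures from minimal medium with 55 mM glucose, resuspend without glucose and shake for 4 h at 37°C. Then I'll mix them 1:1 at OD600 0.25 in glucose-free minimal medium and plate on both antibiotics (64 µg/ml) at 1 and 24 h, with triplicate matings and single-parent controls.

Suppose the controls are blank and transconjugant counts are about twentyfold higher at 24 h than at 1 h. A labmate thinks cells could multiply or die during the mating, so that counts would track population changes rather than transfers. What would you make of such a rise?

Let's follow the carbon first, because multiplication needs it. Some glucose may survive the overnight culture and travel with the pellet. If we carry over roughly 1% of the liquid, that is at most about 0.5 mM, which a dense suspension should consume during the four-hour starvation. We then enter the mating with only reserves and scraps from dead cells.

Now we follow a plasmid into a recipient. For that cell's descendants to explain a twentyfold rise, we need over four doublings. Transconjugants have no special food supply and no antibiotic advantage in this tube, so the whole population would have to grow similarly, from OD 0.25 to about 5. Scavenging and residual division might give us roughly twofold at most. Death removes transconjugants, so it would tend to make us underestimate transfer.

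Finally, we put everything on a nutrient plate, where parents could meet and mate before selection stops them. Single-parent controls can't reveal that. However, chloramphenicol promptly inhibits the donors' protein synthesis, and both time points bring similar parent numbers to the plate. We'd expect a similar background at both, which would shrink the ratio. Mixing separately starved parents immediately before plating at each time would measure it.

So we should read the rise as continued plasmid transfer during starvation. Donor and recipient counts at both times will let us show your labmate how little the populations changed. We should report a twentyfold accumulation of transconjugants, which needn't mean a constant transfer rate and may include some onward donation by new transconjugants.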